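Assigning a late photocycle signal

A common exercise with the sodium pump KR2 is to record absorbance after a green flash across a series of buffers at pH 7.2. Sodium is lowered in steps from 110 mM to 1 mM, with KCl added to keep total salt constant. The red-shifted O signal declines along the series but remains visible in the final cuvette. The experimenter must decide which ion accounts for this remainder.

The cuvette with the least sodium also contains the most potassium, and potassium is a weak substrate of KR2. Because 1 mM sodium alone produces scarcely any O at neutral pH, assigning the remainder to sodium exaggerates its contribution.

The essential control is a parallel series made with N-methyl-D-glucamine, a bulky cation that is not pumped. Match sodium, pH and ionic strength, and attribute the extra signal in the final KCl cuvette to potassium. Then confirm transport by whole-cell voltage clamp with these cations in the pipette. Below saturation, adding a substrate should increase the stationary current and speed its decay after illumination.

Electrical confirmation matters because O amplitude is a poor gauge of transport. At low sodium, alkaline pH can restore O while hardly altering current kinetics. An absent O therefore does not establish proton pumping.

These conclusions derive from a single pump, and agreement between laboratories is incomplete. A general salt effect also remains possible. Check each preparation, homologue or mutant by titrating potassium at constant sodium and ionic strength.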